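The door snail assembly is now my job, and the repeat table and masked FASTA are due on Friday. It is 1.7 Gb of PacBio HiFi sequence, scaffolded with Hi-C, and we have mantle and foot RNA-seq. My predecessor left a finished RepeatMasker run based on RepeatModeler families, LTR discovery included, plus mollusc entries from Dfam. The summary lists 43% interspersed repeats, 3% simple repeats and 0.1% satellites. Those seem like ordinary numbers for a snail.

That 0.1% tells me little, because neither tool is designed to catch long satellites. One looks for interspersed families, and the other's tandem search handles short motifs. I could be missing a quarter of the assembly or almost nothing. There is too little evidence to borrow a correction, so I have to measure it.

First I'll turn the interspersed hits into Ns in a copy, to avoid recounting them. Then I'll run Tandem Repeats Finder per scaffold using `2 7 7 80 10 50 500 -d -h -l 10`, trying 2000 in place of 500 on one chromosome and keeping it if it adds much.

Hits will overlap, so they need converting to zero-based BED and merging. The number for Friday is bases covered by either search divided by assembly length, with the new tandem bases listed separately. The FASTA needs those same combined intervals, applied to the original with `bedtools maskfasta -soft`.

I also want HiTE's breakdown so I can give class ranges, since agreement near 43% wouldn't validate the labels. Last, I'll inspect the remainder for periodicity and check that coding exons with RNA-seq support stay mostly uppercase.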